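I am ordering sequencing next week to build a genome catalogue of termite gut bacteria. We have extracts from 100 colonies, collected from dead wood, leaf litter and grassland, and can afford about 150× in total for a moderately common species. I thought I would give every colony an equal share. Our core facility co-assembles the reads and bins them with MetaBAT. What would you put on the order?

For MetaBAT, I would order about fifteen colonies at 10×, spanning all three habitats, and request a separate coverage column for each. Equal shares give just 1.5×, making coverage profiles noisy enough to misgroup contigs.

If missing colony-specific bacteria worries you, sequence all hundred and ask the facility to run MetaGen on raw per-colony contig counts. Its multinomial model tolerates sparse counts and improves with more samples.

Other groups' results are inconsistent, so first simulate both designs at your budget and compare precision and recall.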